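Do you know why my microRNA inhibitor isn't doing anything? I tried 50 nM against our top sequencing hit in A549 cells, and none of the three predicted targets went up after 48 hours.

Most likely those three genes are a poor readout. Many predicted targets don't respond, and real ones often rise only 1.2 to 1.5-fold, so your inhibitor may be working. The dose and timing are reasonable.

The quickest test is a luciferase reporter carrying a perfectly complementary site, alongside a mutated version, each with inhibitor or negative control.

- If the reporter is repressed and the inhibitor relieves it, change your readout. Pick CLIP-supported targets expressed in A549 and measure protein at 72 hours, or look for a collective rise in seed-matched transcripts by RNA-seq.
- If it stays repressed, suspect delivery or relatives sharing the seed. Check transfection with a control siRNA, then try 25 to 100 nM of an LNA inhibitor covering the family.
- If it isn't repressed to begin with, the microRNA may be too scarce or not genuine. A top hit by fold change can be barely expressed, and below roughly 100 reads per million I'd expect little activity. Check its counts and whether MirGeneDB accepts it.

Don't judge success by qPCR of the microRNA, because inhibitors can sequester it without degrading it and can interfere with the assay. If inhibition stays incomplete, knock out the hairpin with Cas9.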